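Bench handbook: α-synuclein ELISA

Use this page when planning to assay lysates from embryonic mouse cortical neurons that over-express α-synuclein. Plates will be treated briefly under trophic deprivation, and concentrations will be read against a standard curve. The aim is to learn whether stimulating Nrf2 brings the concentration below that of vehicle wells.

1. Confirm in astrocyte-free wells that trichostatin A (TSA) raises Nrf2 mRNA, because these neurons normally repress the gene.

2. Before lysis, apply TSA (1 µM, 8 hours), then CDDO-TFEA (250 nM, 24 hours). This lowers over-expressed α-synuclein, while standard 10 µM tBHQ shows no detectable lowering even after TSA.

3. Pair the ELISA with Nrf2 targets, the stress gene Jun and survival, because dying cultures can also yield less protein.

4. Judge Nrf2 from the combination wells, and retain the treatment if α-synuclein falls without injury.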